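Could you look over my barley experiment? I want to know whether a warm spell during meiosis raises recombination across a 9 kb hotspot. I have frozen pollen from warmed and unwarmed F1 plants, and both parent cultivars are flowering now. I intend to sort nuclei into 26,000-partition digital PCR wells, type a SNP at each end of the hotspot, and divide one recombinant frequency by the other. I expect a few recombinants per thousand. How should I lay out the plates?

Add a third sample to every run, made by mixing pollen from the two parents before you isolate nuclei. Neither inbred can produce a recombinant between your SNPs, so any you call in that mixture is false. False calls can reach a few per thousand, rivalling your signal and pulling a simple ratio toward one.

1. Try the probes on each parent, and discard any that separate alleles poorly.
2. Process warmed, unwarmed and mixed samples together, loading 1,000–2,000 nuclei per well. Until you know your yield, assume only a fifth will be genotyped.
3. Divide recombinants by genotyped nuclei to obtain the warmed rate t, unwarmed rate c and mixture rate b.
4. Report F = (t − b)/(c − b) alongside t/c.
5. Resample all three counts to obtain a confidence interval. If c is indistinguishable from b, you cannot yet estimate a reliable fold change.

These planning figures come from rice, and experience varies between laboratories, so measure background and yield on a pilot plate. Check the unwarmed baseline in F2 plants too, counting two meioses each.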